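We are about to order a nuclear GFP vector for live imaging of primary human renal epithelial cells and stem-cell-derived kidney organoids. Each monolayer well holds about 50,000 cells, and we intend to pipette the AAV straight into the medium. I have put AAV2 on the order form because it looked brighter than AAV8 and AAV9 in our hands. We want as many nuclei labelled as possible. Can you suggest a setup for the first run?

Add AAV6 to the order and make it your lead candidate. Your earlier ranking left out the capsid most likely to succeed. Expect it to label the great majority of a renal monolayer, where AAV2 may manage roughly a tenth. Support for this is still narrow, so keep AAV2 alongside it with the same nuclear GFP cassette.

Start at 100,000 vector genomes (vg) per cell, using volume in mL = cells × vg per cell ÷ titre in vg/mL. Your wells each need 5 × 10^9 vg, which is 5 µL of a 1 × 10^12 vg/mL stock. For organoids, get the count from dissociated siblings, then treat whole ones individually in a low-adhesion 96-well plate.

Image on day three, dissociate, and score live singlets against an untransduced sample. Save some organoids for confocal stacks with LTL and PODXL staining, which will reveal dark interiors or missed proximal tubules and podocytes. Do not assume they match the monolayers. Afterwards, titrate down as far as coverage allows, watching viability and injury markers.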